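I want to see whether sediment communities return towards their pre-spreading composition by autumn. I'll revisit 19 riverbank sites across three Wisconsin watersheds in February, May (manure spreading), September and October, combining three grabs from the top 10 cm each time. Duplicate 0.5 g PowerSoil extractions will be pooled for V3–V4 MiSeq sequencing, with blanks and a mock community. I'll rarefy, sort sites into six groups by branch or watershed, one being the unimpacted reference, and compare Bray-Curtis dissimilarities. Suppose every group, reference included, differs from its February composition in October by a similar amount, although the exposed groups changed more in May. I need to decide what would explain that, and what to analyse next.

Let's draw February as our starting point. By October the reference has moved too, so distance from February includes changes unrelated to spreading, such as temperature, flow and organic inputs. The larger May shift in exposed groups fits an additional spring disturbance.

Could equal distances hide a lasting effect? Bray-Curtis gives us size without direction, so groups could travel equally far towards different communities. Shared seasonal forcing is the simpler explanation, but we can check this in the existing data. Could the metric have hit its ceiling? That would need values near one, and is unlikely if October distances sit below the May peak.

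Our likeliest explanation is background seasonal turnover across the watersheds, with a transient May response consistent with manure. Failure to return to February's composition therefore doesn't show failure to recover. Next we compare each exposed group with the reference on the same date, asking whether the gap widens in May and returns to its February size by September and October. We test the exposure-by-month interaction, accounting for repeated sites and watershed, check dispersion and ordination direction, and track whether taxa enriched in May fade. A closing gap would support recovery towards a moving seasonal baseline.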